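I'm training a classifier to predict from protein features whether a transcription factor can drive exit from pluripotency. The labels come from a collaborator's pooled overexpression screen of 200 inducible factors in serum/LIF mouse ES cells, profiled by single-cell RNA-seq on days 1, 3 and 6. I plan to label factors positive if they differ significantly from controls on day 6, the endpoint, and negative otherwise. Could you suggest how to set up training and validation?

Rebuild the labels around day 1 before fitting anything. In this medium, the most potent factors act within a day, and their cells are then outgrown as they slow down and die. Many may fail a day 6 test simply for lack of cells. Your model would learn to call strong drivers negative, and cross-validation against those same labels would not expose the error.

For each day, omit the 200 screened genes and calculate about 50 principal components. Convert each cell's distance from the control centroid to a z-score using the controls' distances. Test factors against controls by Mann–Whitney at adjusted P < 0.01, and confirm falling pluripotency expression.

Label day 1 hits positive whatever happens later, and add slower hits from day 3. Reserve negative labels for well-sampled factors that never respond. Treat poorly sampled nonhits as unknown.

The extent of this loss is not established across cell lines, so plot each factor's abundance relative to controls over time and ask for individual retests of those that decline. Then train a regularized model, holding out whole factor families for validation.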